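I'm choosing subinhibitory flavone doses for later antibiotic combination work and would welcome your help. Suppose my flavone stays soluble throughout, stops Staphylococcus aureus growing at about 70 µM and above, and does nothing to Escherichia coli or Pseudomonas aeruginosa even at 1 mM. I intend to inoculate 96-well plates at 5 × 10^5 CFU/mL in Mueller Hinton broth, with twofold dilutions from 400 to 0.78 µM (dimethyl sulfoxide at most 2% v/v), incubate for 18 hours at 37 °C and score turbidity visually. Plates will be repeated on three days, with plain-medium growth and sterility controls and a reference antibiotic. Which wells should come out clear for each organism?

Your dilution series runs 400, 200, 100, 50, 25, 12.5, 6.25, 3.13, 1.56 and 0.78 µM, so a threshold near 70 µM falls between the third and fourth wells. Since the flavone stays soluble, precipitate won't be mistaken for growth.

The solvent deserves a thought, because your growth control is plain medium. To produce a falsely clear well, dimethyl sulfoxide would have to prevent visible growth for the full 18 hours, which generally takes roughly 10% or more with these organisms. At 2% or less it may slow growth slightly or reduce Pseudomonas pigment, but an inoculum of 5 × 10^5 CFU/mL should still become obviously turbid. It is therefore very unlikely to change which wells you score as clear.

The other consideration is that 50 µM is about 70% of the inhibitory concentration. Staphylococcus aureus may grow more thinly there, and ordinary daily variation could occasionally make that well look clear. Any definite haze or button counts as growth, so the usual endpoint should be unaffected.

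For S. aureus, expect clear wells at 400, 200 and 100 µM and growth from 50 µM downwards, giving a recorded minimum inhibitory concentration of 100 µM. For Escherichia coli and Pseudomonas aeruginosa, expect every flavone well to be turbid, and report the value as greater than 400 µM. Sterility controls should be clear, growth controls turbid, and reference antibiotic wells clear at and above that drug's inhibitory concentration. For the combinations, 12.5 and 25 µM are sensible S. aureus doses, whereas 50 µM is close enough to the threshold that it may inhibit appreciably alone. All of your tested concentrations are subinhibitory for the two Gram-negative species.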